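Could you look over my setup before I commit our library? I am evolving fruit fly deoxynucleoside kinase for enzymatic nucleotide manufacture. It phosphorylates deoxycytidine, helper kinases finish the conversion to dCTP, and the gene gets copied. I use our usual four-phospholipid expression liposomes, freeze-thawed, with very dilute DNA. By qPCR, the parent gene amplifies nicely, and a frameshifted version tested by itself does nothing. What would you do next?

Your qPCR signal arises wherever a template meets enough dCTP, whichever liposome made it. Phosphorylation may look like a trap, but charged products can still reach other vesicles. Your frameshift had nobody to borrow from, and in a library it would, however dilute the DNA.

I would first make a second lipid batch with 30 mol% cholesterol, cutting each phospholipid to 70% of its present share to lower permeability.

For both batches, package parent and frameshift in different tubes. After their last thaw, add external DNase and incubate parent only, frameshift only and an equal mixture, in replicate. Using assays that distinguish the genes, calculate fold gain as E^(Ct_start − Ct_end), with E your per-cycle factor. Any extra frameshift gain beside the parent points to cross-feeding.

Keep the membrane with the best parent-to-frameshift ratio in the mixture and a workable yield. Cholesterol might roughly double that ratio, though the evidence is slim and concerns another kinase. Finally, confirm with premixed DNA, and reduce the loading if enrichment slips.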